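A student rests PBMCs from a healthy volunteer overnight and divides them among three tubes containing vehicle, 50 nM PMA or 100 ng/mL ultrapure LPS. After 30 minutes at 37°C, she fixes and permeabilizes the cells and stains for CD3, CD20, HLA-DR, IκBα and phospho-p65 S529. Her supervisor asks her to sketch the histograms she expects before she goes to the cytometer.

**1. What should she draw for T cells given PMA?**

She should draw the whole population moving, leftward for IκBα and rightward for phospho-p65, relative to vehicle-treated T cells. Sketching a large unresponsive peak because ionomycin is absent confuses cytokine production with early signaling. PMA activates protein kinase C, which suffices to switch on IκB kinase in essentially all T cells.

**2. What belongs in the remaining sketches?**

B cells also shift as a whole with PMA, whereas monocytes show no robust change. LPS gives the reverse picture, moving monocytes strongly and neither lymphocyte population. She therefore needs both stimuli to validate all three gates. Support for this pattern is narrow, so other doses, times or fresh cells call for a pilot.

**3. If her treated T cells overlap vehicle, did some fail to respond?**

Overlap alone does not show that, because a peak can move in its entirety without clearing the control. A distinct, sizable peak remaining at baseline is different, and should prompt checks of reagent, temperature and fixation.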